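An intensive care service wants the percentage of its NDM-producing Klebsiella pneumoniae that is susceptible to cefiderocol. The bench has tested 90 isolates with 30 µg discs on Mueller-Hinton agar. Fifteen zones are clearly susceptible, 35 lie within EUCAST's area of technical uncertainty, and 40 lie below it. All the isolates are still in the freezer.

Zone size reflects both the organism and the test conditions. Cefiderocol uptake depends on iron availability, and NDM producers often sit near the breakpoint, so modest agar or disc effects can plausibly push susceptible isolates right past the uncertain range. It follows that the 40 smallest zones do not establish resistance, and many, even most, could be wrong. Retest all 75 unresolved isolates by iron-depleted broth microdilution. If m are inhibited at ≤2 mg/L, subject to current breakpoints, susceptibility is (15 + m)/90. Until then, 15/90 is only a provisional lower estimate.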